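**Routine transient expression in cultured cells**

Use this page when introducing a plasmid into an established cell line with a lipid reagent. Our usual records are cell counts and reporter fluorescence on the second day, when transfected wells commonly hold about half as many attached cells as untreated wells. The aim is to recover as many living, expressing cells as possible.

1. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes. Lipofection can cause extensive apoptosis that gentle medium alone does not stop.
2. Maintain it, even when refeeding, for 48 hours or until an earlier readout. Sustained protection can substantially boost survival and the expressing fraction.
3. Check against matched DMSO, counting floating cells too, because evidence across cell types is thin.
4. Skip this treatment when investigating caspase-dependent processes, since it suppresses what you would be measuring.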